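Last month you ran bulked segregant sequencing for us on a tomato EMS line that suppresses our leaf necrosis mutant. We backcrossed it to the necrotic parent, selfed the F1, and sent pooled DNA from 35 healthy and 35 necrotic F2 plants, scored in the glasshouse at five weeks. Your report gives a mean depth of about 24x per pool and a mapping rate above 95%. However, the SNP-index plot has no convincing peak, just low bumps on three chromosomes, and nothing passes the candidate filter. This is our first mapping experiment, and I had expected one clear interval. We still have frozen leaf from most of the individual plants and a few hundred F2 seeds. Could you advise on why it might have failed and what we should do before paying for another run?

My best bets are misclassified plants, since late-developing necrosis can look healthy at five weeks, or a dominant suppressor, since losing one gene copy sometimes prevents necrosis. Suppression involving several loci comes next, followed by sparse EMS markers at modest depth.

- Check your F1 notes and original counts. Necrotic F1s and about a quarter healthy F2s suggest one recessive suppressor. Healthy F1s and three quarters healthy suggest a dominant one. Two thirds of that pool would then be heterozygous, giving a SNP-index near 0.67, which fails filters expecting 1.
- Ask us to reanalyse with relaxed filters, using the SNP-index difference between pools. A dominant suppressor should be nearly absent from the necrotic pool.
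- Genotype the frozen individuals for the necrosis mutation and a marker under each bump. Stray genotypes reveal contamination, and association with phenotype identifies real bumps.
- Sow about 200 F2s beside both parents, scoring at five and eight weeks.

Only then resequence, using equal DNA from unambiguous plants at around 50x, plus both parents. If scoring stays unclear or suppression is dominant, first use F3s to pick true-breeding plants.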